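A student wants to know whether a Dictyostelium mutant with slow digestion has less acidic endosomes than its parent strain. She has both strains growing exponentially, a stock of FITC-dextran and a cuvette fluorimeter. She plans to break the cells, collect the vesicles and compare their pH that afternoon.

**1. Most people would start with a cytosol-like buffer containing 100 mM KCl. Why might that spoil her comparison?**

Above roughly 25 mM monovalent ions, these vesicles can clump and lose acidity during isolation. External cations probably exchange for internal protons, which the pump cannot replace in the cold without ATP. Both strains could drift toward neutrality, hiding a real difference. Adding ATP afterward may not bring the gradient back.

**2. How should she prepare the vesicles?**

She should let sucrose provide the osmotic support, using 210 mM sucrose, 20 mM HEPES free acid, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh dithiothreitol. She should adjust it to pH 7.3 with Tris, since KOH or NaOH would add cations, and keep the sucrose constant throughout.

- Feed the cells 2 mg/ml FITC-dextran for two hours, then wash them.
- Suspend them in five volumes of buffer on ice for five minutes, and pass them twice through a 5 µm polycarbonate filter.
- At 4 °C, clear at 1,000×g for five minutes, then at 2,000×g and 4,000×g for ten minutes each.
- Pellet at 20,000×g for ten minutes, skipping lengthy gradient purification.
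- Resuspend in the same buffer with 1 mM ATP and 10 mg/ml bovine serum albumin, and assay promptly.

**3. How can she tell whether it worked?**

She should compare the 494/450 nm excitation ratio, at 518 nm emission, with pH standards. Fresh parental vesicles should read a little above pH 6, and 2 µM nigericin should bring them near the buffer pH. The salt limit is approximate and results differ between laboratories, so she should also check pH and clumping across a few salt concentrations at constant osmolarity.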